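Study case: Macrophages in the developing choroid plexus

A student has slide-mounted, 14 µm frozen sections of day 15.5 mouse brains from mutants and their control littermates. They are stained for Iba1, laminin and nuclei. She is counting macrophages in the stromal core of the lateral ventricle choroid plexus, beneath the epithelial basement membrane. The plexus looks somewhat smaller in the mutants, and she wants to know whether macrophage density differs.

**1. What would a hasty result get wrong?**

Reporting cells per section would confuse a smaller plexus with a sparser population. A mutant with less stroma could have fewer macrophages in each section while its density was perfectly normal. She needs to divide by the amount of stroma examined, which she can measure on her existing slides.

**2. The plexus projects into the ventricle. Can frozen sections be trusted for this count?**

Yes, they can. The cells at risk in such sections are macrophages resting on the surface that faces the fluid. Nothing encloses them, so they can come loose and collect elsewhere on the slide. To count those on the ventricular lining, one would cut thick vibratome slices and coat each in fresh agarose ahead of immunostaining. Her cells lie beneath the basement membrane, surrounded by connective tissue and covered by epithelium. The tissue already holds them, and an added gel would bring no benefit.

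**3. How should she obtain the answer?**

She should keep her slides and have someone conceal the genotypes. She then selects sections at regular intervals through the plexus, beginning at a random one, and acquires confocal stacks with constant settings. Using laminin as a guide, she outlines the stroma and omits any folds or tears.

Within each outline, she scores every Iba1-positive cell body that has a nucleus, treating cells cut by the stack boundaries the same way throughout. Cells on the outer face of the epithelium belong to a different population and are left out.

She next multiplies stromal area by imaged depth to obtain volume. For each embryo, density equals the summed cell count divided by the summed volume. Finally, she compares stage-matched mutants and controls, with one value per embryo and litter taken into account, and reports plexus size separately.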